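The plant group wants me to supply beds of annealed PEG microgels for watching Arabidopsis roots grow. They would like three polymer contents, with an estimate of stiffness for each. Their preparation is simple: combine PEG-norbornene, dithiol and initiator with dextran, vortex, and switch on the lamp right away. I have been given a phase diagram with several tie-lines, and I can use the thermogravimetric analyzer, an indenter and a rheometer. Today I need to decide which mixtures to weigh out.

I could pick three tie-lines and trust their PEG-rich ends, but that assumes equilibrium. These droplets gel just after vigorous mixing, which appears to leave the phases partly homogenized. My main control should be overall PEG concentration, P. Different endpoints could easily give me three nearly identical beds.

1. I will weigh out P values of 2.3, 3.7 and 5.2 wt%. Doubling P gives less than double the pellet content, so I need this much spread.

2. I will use the diagram to select dextran levels safely within the two-phase region, with the dextran-rich phase dominant. One tie-line can serve for all three.

3. I will calculate the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (ρt/ρb). Pt and Pb are the PEG concentrations in the PEG-rich and dextran-rich phases, whose densities are about 1.0 and 1.1 g/mL respectively.

4. I will mix and cure one tube at a time. Half an hour on the bench could raise polymer content appreciably, and an hour could leave almost nothing to collect.

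5. After washing, swelling and packing the pellets identically, I will divide the mass lost at about 350–425 °C by wet mass. Fitting w = a + bP lets me calculate P = (target − a)/b within my range. These fractions include water between particles, so the interiors are more concentrated.

6. I will repeat the middle P on another tie-line. A matching pellet supports my design, while one that tracks the endpoint suggests conditions nearer equilibrium.

7. For stiffness, I will include further dextran levels at fixed P, regress modulus on P and VR, and test predictions on recipes left out of the fit. I expect stiffness to increase with P and decrease with VR. Individual particles scatter widely, so I will confirm by rheology of annealed beds.

The approach has been examined for only one polymer pair, and the homogenization is an inference. Outside about 2.2–5.3% PEG and 22–39% dextran, I will need a fresh calibration.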